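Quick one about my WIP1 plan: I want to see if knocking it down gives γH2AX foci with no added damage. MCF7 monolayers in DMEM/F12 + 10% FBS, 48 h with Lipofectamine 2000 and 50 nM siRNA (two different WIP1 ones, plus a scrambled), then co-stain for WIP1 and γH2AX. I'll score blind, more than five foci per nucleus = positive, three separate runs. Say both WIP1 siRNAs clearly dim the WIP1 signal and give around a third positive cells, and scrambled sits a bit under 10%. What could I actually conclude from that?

Suppose this result misled me despite clean controls. My first suspect would be the transfection, since two days with lipid and 50 nM siRNA can stress cells and might shift γH2AX or WIP1. But the scrambled cells get the same exposure and stay below 10%. General toxicity could contribute to that baseline, but it can't explain a further 25 or so percentage points. Untreated wells would show whether the baseline is raised, without changing the comparison.

What scrambled can't reveal is a sequence-specific off-target effect. However, two different sequences would each have to lower WIP1 and independently produce a similar rise in foci. Provided their seed regions differ, that is much less likely than an effect through their shared target, particularly as MCF7 cells have amplified PPM1D and abundant WIP1.

The remaining blind spot is what the foci represent. WIP1 dephosphorylates γH2AX and dampens ATM signalling, so removing it could make the marks at ordinary endogenous lesions brighter and longer-lived, pushing nuclei over five foci without any extra breaks. That is quite likely to contribute. It leaves the observation intact, because the question is whether foci appear, but it limits any claim about the amount of damage.

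I would conclude that WIP1 knockdown raises the fraction of γH2AX-positive MCF7 cells roughly three- to fourfold without an added damaging agent, consistent with WIP1 normally restraining spontaneous damage signalling. The two siRNAs and matched scrambled control support that well. To claim more DNA breaks as well, I would need a physical measurement such as a neutral comet assay.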